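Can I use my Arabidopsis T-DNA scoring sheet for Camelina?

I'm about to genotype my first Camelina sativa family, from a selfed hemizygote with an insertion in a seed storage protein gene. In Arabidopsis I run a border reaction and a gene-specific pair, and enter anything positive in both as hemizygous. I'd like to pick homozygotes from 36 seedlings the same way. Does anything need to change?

Make the "positive in both" entry provisional. Camelina is hexaploid, and at one known site homozygotes give both bands. Once the insertion blocks both target copies, the gene-specific pair picks up a same-sized relative, presumably a homeolog.

Look at a dozen or more carriers. If roughly a third are border-only, your sheet is fine. If hardly any are, sequence the "wild-type" band and border product from each double-positive plant, plus the band from a real wild type. Don't spot-check just one, because a true hemizygote will read perfectly while its sibling's band comes from elsewhere.

Line up those reads with the plant DNA in the border read, at bases where the copies differ. Matching supports a hemizygous call. Consistent differences, with the wild type matching, point to a homozygote.

For off-target bands, make a new pair with a longer span and more 3' mismatches to the homeologs. Enter carriers that become border-only as homozygous if the wild type and on-target siblings still amplify. If every carrier matches instead, suspect the insertion is abnormal and get a different one.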